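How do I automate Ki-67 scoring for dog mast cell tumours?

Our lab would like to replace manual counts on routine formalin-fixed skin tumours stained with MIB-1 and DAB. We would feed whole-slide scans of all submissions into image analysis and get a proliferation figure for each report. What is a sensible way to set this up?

The usual setup counts every brown nucleus, which also captures weakly stained granulocytes and labelled reactive stromal cells. That can raise both the percentage and the count per area.

Take a few inflamed slides and identify roughly 100 detected positives by morphology, noting their intensity. Keep the default if almost all are tumour cells. If many are other cells but few dark ones are, try also reporting strong nuclei per mm². If the dark ones are mixed too, or identity is unclear, try KIT/Ki-67 double staining. On single-stain reports, call markedly inflamed or stroma-rich cases unreliable.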